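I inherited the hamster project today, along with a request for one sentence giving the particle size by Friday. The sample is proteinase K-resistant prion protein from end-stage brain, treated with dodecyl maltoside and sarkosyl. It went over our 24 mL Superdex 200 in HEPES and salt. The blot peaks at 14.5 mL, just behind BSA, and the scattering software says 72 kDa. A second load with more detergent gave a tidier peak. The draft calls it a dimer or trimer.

Large prions can come off a detergent-free column right where small proteins do. The likely explanation is that they stick to the beads until the sample's micelles catch up and free them. That would also explain why extra detergent tidied my peak. The scattering cannot reassure me, since roughly 70 kDa micelles may outnumber protein particles ten thousandfold.

What should I expect? For end-stage, protease-resistant material, I expect hundreds of kilodaltons to megadaltons, depending on whose estimate I use. With early-infection brain or fresh in vitro amplification products, small oligomers could really predominate. Labs have had mixed results, so I have to check ours.

My first booking is the ultracentrifuge. I'll put both load and peak on sucrose velocity gradients alongside monomer and size standards, with detergent in one gradient. I must match sample density to the gradient top, or particles could pile up and reaggregate at the interface. Real trimers will barely leave the top.

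Meanwhile, I'll blot everything from before the void to well after the micelles and write only volumes on the tubes. I'll calculate micelle concentration as (total detergent − critical micelle concentration) / aggregation number, then inject the same detergent mix without protein. If that reproduces the scattering, I can't assign 72 kDa to protein. Next I'll add both detergents to the running buffer. A shift to around 9–13 mL would point to sticking, and I shouldn't assume reassembly.

I'll also assay fractions before and after a 300 kDa filter, though membranes bind protein too, so loss is only corroboration.

For a rough mass, I'll spin sample and standards without gradients at several forces, holding time constant. I need the force at which upper supernatant has half the concentration of lower supernatant. Then I'll extrapolate from the standards' line of log mass against log force. Elongation and lipid will probably make it read low.

If the column and gradients disagree, Friday's sentence gets the sedimentation bound, source, stage and standards. If I'm not finished, it says "size undetermined, probably large multimers".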